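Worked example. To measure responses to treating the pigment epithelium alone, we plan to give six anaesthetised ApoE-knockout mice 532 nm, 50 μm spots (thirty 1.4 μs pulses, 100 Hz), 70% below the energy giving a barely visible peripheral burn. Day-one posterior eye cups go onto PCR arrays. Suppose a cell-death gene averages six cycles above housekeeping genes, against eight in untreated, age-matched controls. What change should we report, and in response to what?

The treated ΔCt is six and the control ΔCt is eight, so ΔΔCt is −2. With near-doubling per cycle, relative expression is 2², or four.

Attribution depends on whether the laser also directly injures the photoreceptors. Melanosomes absorb the light, and in 1.4 μs heat spreads only roughly a micrometre, less than the thickness of a pigment epithelial cell. A 50 μm spot cools over a few milliseconds, so the 10 ms gaps allow little accumulation. At 30% of the visible-burn energy, local absorption or focus would have to be about threefold more effective than at the titration site to produce a comparable burn. Ordinary variation within an eye is unlikely to do that routinely.

The eye cup also contains choroid and sclera. This limits identification of the responding cells and may dilute the change within the spots, but it does not alter which layer was targeted.

The result should be reported as an approximately fourfold increase in the transcript (log₂ fold change +2) in posterior eye cups, one day after sub-visible laser treatment selective for the pigment epithelium, relative to untreated ApoE-knockout controls. It measures expression and does not mean that four times as many cells died.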